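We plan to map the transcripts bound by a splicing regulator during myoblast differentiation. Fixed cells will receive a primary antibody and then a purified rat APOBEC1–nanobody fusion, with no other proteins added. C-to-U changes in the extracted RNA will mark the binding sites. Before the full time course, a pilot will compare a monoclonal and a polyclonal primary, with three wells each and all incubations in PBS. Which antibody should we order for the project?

Choose only after confirming that the enzyme edits, because a PBS pilot could make both antibodies look useless. Purified rat APOBEC1 fusions without cofactors can lose all Sanger-detectable editing at just 75 mM NaCl or at 25 °C.

1. Check the enzyme alongside the pilot, since the evidence covers one construct on one RNA and results differ between labs. Use 1.2 µM fusion, 0.1 µM substrate RNA and 2 U/µL RNase inhibitor. Run overnight duplicates at 20, 75 and 150 mM NaCl at 37 °C, plus 20 mM at 25 °C and a no-enzyme control. Count salt from the stock, and read by RT-PCR and Sanger sequencing. If even warm, low-salt tubes fail, troubleshoot the protein, RNA and primers.

2. Bind the fusion to the antibody-treated cells for 1 hour on ice in PBS-based buffer. Titrate around 1 µg/mL, because both more and less can reduce specificity.

3. Wash six times in PBS with Tween-20 and twice in editing buffer, all cold, to remove free fusion and then salt. Cold and salt probably limit early editing, but complete shutdown is not established. If you need it, deep-sequence a sample stopped right after binding.

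4. Edit for 16 hours at 37 °C in 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor. This step matters most, as it can decide whether there is any signal to compare.

5. Keep clusters shared by three replicates and subtract buffer-only clusters. This improves motif enrichment but discards over nine-tenths of clusters, possibly including true sites.

6. Compare each antibody with a control lacking primary antibody, because substantial background remains.

Order the antibody with the stronger reproducible enrichment over that control, judged under conditions in which your enzyme demonstrably works.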